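Waiting can use up the very thing I mean to detect. I've been reading about the drug metronidazole in eggs, where a month's refrigeration removes over half the residue, by an unknown mechanism. Reference compounds added at extraction behave perfectly, because they missed the wait. Any safeguard introduced late is blind to earlier losses.

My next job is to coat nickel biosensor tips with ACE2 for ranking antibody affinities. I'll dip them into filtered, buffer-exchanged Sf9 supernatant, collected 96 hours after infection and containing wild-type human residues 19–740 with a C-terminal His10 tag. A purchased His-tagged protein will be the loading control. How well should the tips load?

The culture corresponds to the refrigerator, the tag to the drug, and my purchased control to the late reference. I expect the control to load well and ACE2 poorly, tempting me to blame expression. The eggs supply only the pattern, though, and I can't freeze a culture that is still producing.

This ectodomain is a zinc carboxypeptidase, and although secreted normally, it loses much of its tag, probably by trimming itself. Ranking antibodies needs no catalysis, so I'll block the pocket with T371W and confirm that they recognise mutant and wild type equally. That should give about 10 mg/L. I'll leave out EDTA, which protects the tag but yields 1 mg/L or less.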